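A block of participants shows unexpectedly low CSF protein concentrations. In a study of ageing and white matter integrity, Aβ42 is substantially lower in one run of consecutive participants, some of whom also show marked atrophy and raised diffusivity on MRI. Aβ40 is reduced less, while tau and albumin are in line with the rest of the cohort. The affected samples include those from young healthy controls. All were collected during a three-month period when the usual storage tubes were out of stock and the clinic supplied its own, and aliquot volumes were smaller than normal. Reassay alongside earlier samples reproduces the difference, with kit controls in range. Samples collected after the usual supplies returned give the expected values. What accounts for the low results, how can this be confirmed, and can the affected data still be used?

The likeliest cause is adsorption of Aβ42 to the substitute tubes. Aβ42 sticks to plastic more readily than Aβ40, while tau and albumin are little affected, and small aliquots increase the surface area per unit volume. Low values in young controls and recovery with the usual supplies argue strongly against biology, and the reassay places the loss in the samples themselves. Some participants may have real amyloid pathology too, but their MRI findings cannot establish that.

To confirm it:

1. Identify the clinic's tubes and check records for fill volumes, transfers and freezing delays. Polystyrene is particularly poor, but polypropylene tubes also vary, and each extra transfer loses more peptide.

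2. Split fresh CSF from about five to ten donors between both tube types, each at the normal and reduced volume. Freeze and handle them as in the study, then measure Aβ42, Aβ40 and tau on one plate. Greater Aβ42 loss in the underfilled substitute tubes would confirm the explanation.

3. Assay any CSF from affected participants that never touched those tubes, as this could also supply replacement values.

The tau, albumin and MRI data remain usable. Exclude the affected Aβ values from the primary analysis, defining the block by collection date and tube type, and do not assign amyloid status from them. The Aβ42/Aβ40 ratio reduces the bias but does not remove it, because the peptides are lost unequally. Include it in a sensitivity analysis with tube type as a covariate, bearing in mind that the atrophic cases in this block could create a spurious association with diffusivity.

I would only apply a correction factor if the split experiment shows a consistent loss across concentrations and the original volumes are known. Keep the remaining aliquots in their tubes, since adding Tween 20 at about 0.05% may recover some adsorbed peptide, though this needs validating first. Where amyloid status is essential, fall back on stored plasma p-tau217, amyloid PET or repeat sampling.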